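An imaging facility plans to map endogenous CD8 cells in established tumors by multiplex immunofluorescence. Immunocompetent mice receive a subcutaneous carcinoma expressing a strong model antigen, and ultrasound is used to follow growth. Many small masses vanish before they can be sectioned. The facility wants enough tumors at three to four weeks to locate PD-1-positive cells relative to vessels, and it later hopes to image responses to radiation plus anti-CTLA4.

Give each mouse a single intraperitoneal injection of 200 µg of CD8-depleting antibody on implantation day.

**1. Why is this preferable to implanting extra cells?**

Extra cells still face the early CD8 attack that probably clears these masses. Removing that attack briefly can allow a tumor to form in every host. The evidence is narrow, so first compare take, growth and infiltration with isotype-treated mice.

**2. Will there be any CD8 cells left to image?**

There should be plenty. The antibody wanes while the tumor continues to supply antigen, and by roughly three weeks the host's CD8 cells infiltrate heavily and display exhaustion markers. Verify depletion in blood within days, then follow recovery weekly with a noncompeting staining antibody before collecting tissue.

**3. What must be added for the treatment experiment?**

Add undepleted animals receiving identical therapy, compare responses, and measure CD103 on tumor-specific CD8 cells in both groups. A crowded section does not prove normal residency or responsiveness. Interrupting immunity at implantation can abolish later cures by radiation plus anti-CTLA4, although a start three weeks after anti-CD8 has not been tested.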